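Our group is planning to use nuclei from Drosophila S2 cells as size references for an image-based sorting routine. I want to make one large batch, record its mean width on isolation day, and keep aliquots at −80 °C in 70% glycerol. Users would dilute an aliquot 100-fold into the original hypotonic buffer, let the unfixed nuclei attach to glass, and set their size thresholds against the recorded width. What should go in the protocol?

Add a check that the recorded width still describes a thawed aliquot. With that handling, HeLa nuclei come out about a quarter narrower and a third shorter than fresh ones in the first minutes. I can't tell you whether fly nuclei do the same, but if they do, every threshold would be mislabelled.

Make a pilot isolation and divide it three ways: untreated, in glycerol but unfrozen, and frozen in glycerol. Freezing is the likelier culprit in HeLa, though it hasn't been disentangled from the medium, which is why you need the middle portion. Transfer all three to an identical final buffer and measure around 20 brightfield widths apiece, first at five minutes and then one to two hours after dilution.

If all agree, label the batch with its fresh width. If the thawed nuclei catch up, write that waiting time into the protocol. If glycerol alone leaves them small, try another storage medium. For any lasting difference, label the batch with the width measured after thawing, and require every user to follow the same storage, buffer and timing.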